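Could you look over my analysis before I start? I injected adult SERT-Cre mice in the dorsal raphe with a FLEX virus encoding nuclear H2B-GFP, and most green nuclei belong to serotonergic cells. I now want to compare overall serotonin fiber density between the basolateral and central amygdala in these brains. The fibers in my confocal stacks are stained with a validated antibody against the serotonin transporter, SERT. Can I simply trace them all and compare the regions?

Yes, go ahead. Extra confirmation is needed when viral GFP is what identifies an axon as serotonergic, because Cre-dependent vectors can also express in other neurons. Your GFP marks nuclei, and the fibers you are measuring are identified by their own SERT staining, an accepted marker in adults. Viral leak cannot add axons to that channel.

Trace all SERT-positive fibers using consistent imaging and tracing settings, divide their length by the sampled volume, and compare the two regions within each mouse, treating the animal as your replicate.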